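Signal from material that doesn't respond makes a real response look smaller. Imaging users see this in the ear's hair cells, where one zone stays bright with calcium dye, probably trapped in organelles, while the rest dims. Including that zone can hide the drop. Any instrument that sums changing and constant signals has the same limitation.

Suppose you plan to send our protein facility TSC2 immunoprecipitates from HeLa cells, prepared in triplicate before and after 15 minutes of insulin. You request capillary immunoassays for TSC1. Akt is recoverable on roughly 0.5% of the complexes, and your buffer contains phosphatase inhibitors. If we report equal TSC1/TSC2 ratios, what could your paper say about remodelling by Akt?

It could say only that the bulk complex shows no detectable change. Complexes without Akt supply the constant brightness here. If half of the recoverable Akt-bound complexes shed TSC1, your ratio would move by 0.25%, so a claim of no remodelling would be unsupported.

We cannot crop out the background as a microscopist would. Please send Akt pulldowns, so that we can measure the subunit ratio in the kinase-bound pool. Use a pan-Akt antibody on milligrams of lysate per condition, and include inputs and an IgG control. Request Akt, TSC2 and TSC1. We will look for reduced TSC1/TSC2 with stable TSC2/Akt, since a parallel loss of both subunits would just mean less binding.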